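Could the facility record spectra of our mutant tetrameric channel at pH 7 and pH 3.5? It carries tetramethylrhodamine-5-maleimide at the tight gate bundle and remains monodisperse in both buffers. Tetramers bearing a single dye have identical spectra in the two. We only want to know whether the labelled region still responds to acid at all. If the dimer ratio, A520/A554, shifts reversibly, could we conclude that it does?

Acid-induced aggregation would be the obvious worry, but your protein stays monodisperse.

You do have closely tethered probes on a crowded support, where pairing can depend on room to align as well as distance. That is probably why these dyes can stack more when a channel gate opens and their attachment sites separate. It may well happen in your mutant. To mislead you, however, it needs a conclusion that turns the sign of the shift into a direction of movement, and you are asking only whether anything changes.

Whether the dyes change their spacing or their freedom to orient, the region holding them has responded, and lone dyes are indifferent to these buffers. So yes, a reproducible, reversible shift either way would support your conclusion. We will run ordinary absorbance spectra as requested.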